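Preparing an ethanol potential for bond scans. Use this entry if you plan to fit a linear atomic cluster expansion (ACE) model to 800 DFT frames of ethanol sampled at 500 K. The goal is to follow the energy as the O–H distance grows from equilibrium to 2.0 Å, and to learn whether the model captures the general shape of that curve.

1. Compute isolated C, H and O energies with the settings used for the frames, so that all energies share one scale.
2. Fix the one-body terms to these values. This matters most, because the scan leaves the training range. Mean-referenced and force-only ACE fits have slightly lower test errors, but only the isolated-atom fit reproduces this stretch qualitatively. Having the right separated-atom limit is one possible contributor.
3. Fit energies and forces together, using E_total − 2 E0(C) − 6 E0(H) − E0(O) as the energy target. Never center it, as that discards the atomic reference.
4. Penalize the coefficients c with λ‖Γc‖², where diagonal Γ estimates each basis function's pth derivative. Raise λ slightly past the force-error minimum, since this makes the extrapolated curve much smoother for somewhat higher force error.
5. Compare about ten reference points out to 2.0 Å, because thermal test frames do not probe long bonds. If the fit fails, add data there and check a fresh scan. Otherwise, adopt it despite its higher test error.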